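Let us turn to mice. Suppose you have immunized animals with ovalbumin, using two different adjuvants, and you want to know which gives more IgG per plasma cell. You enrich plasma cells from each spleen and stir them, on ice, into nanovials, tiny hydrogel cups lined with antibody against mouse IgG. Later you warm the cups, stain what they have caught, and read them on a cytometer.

The crucial move comes before that stirring: put soluble, unconjugated anti-mouse IgG into the cell suspension, at around 25 µg/mL. Why isn't ice enough? Cold cells still let some antibody escape, and any cup can keep it, so silent cells look productive. The soluble reagent mops it up. Wash that reagent away while everything is cold, or it will mop up your signal as well. Then warm for only half an hour, because full cups cannot rank cells. For mice, treat these numbers as provisional, and check them with an unblocked tube and a time course.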